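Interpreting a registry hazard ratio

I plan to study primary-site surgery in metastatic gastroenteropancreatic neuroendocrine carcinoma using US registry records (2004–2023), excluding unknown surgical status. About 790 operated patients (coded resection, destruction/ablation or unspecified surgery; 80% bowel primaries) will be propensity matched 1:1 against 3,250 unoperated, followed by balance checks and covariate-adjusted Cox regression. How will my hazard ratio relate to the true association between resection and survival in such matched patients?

Propensity matching pairs operated patients with unoperated patients who had a similar probability of surgery, given their recorded characteristics. Cox regression then compares death rates within that matched population, adjusting for remaining measured differences. The hazard ratio describes whatever was coded as surgery, so yours will be approximately a weighted average, on the log scale, of the associations for resection, ablation and unspecified procedures.

Could that mixture pull it away from the value for resection alone? The other procedures would have to be both a sizeable share of the operated group and associated with quite different survival. That is unlikely here. Four fifths of your operated patients have bowel primaries, where surgery for a high-grade carcinoma nearly always means removing the affected segment. Ablation of the primary is rare, and ablation of liver metastases is not coded as primary-site surgery. Unspecified surgery is usually a small category too, and many of those operations will have been resections.

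As a rough illustration, suppose the hazard ratio for resection is 0.55, and 5% of the operated group had procedures with no survival association at all. The pooled estimate would be about 0.57. That shift of 0.02 is small beside a confidence interval extending roughly 0.1 either way with several hundred pairs.

Your hazard ratio should therefore be close to the true association between resection and survival in such matched patients, differing mainly by sampling error. Give the counts for each procedure code when describing the cohort, and report the result as the adjusted association among operated patients for whom a comparable unoperated patient could be found.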